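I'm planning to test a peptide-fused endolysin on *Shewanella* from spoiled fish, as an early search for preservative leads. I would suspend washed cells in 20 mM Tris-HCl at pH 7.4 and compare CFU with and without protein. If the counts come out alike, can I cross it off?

Survivor counts reflect the solution as well as the enzyme. One fusion spares a *Salmonella* strain in your buffer but kills it in HEPES or more alkaline Tris. Whether *Shewanella* responds similarly needs checking.

Compare 20 mM Tris-HCl with 20 mM HEPES, both at pH 7.4 and 8.0, holding dose constant at a temperature your cells tolerate. Plate at 0, 3, 6 and 12 hours alongside enzyme-free controls for each condition. Keep the lead if it repeatedly kills wherever controls survive in even one condition, and cross it off if all stay negative.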